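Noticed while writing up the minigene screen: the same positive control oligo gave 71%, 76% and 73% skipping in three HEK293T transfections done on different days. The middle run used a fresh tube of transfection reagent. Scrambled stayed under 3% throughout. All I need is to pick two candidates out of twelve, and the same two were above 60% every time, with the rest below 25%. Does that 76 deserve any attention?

No, the 76 doesn't need any attention. A range of 71 to 76% across three separate days is very good reproducibility for a transient transfection. The fresh reagent might have added a few points, but ordinary differences in confluence or band quantification could do the same, and you can't separate those with one run.

Your choice doesn't depend on it either. The same two candidates were above 60% every time, the other ten stayed below 25%, and scrambled was clean. That gap of more than 35 points dwarfs the five-point spread in your control, so keep all three runs and take those two forward.

For the write-up:

- Report the positive control as 73.3 ± 2.5% skipping (mean ± SD, three independent transfections).
- Plot the individual values for each oligo, with no need to normalise to the positive control.
- Leave the reagent change in your lab notebook, as it doesn't need discussing in the results.

The useful next experiment is a dose response of both candidates on the endogenous transcript in a relevant cell type, since minigenes don't always predict potency there.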